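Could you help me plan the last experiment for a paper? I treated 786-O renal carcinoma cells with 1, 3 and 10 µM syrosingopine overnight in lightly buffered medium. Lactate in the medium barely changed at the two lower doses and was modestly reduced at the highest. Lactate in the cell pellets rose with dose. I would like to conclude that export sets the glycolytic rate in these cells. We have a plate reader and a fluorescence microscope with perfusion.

Lactate efflux is permeability (P) multiplied by a driving gradient, so cells that accumulate lactate can push the same output through fewer working transporters. Your lower doses may show this. Your highest may instead have lowered intracellular pH (pHi), where a 0.1-unit fall can cost about a fifth of glycolytic flux. Pellet lactate cannot settle the question.

1. Measure pHi at every dose with calibrated cSNARF1, and favour doses that leave it unchanged.

2. Measure P, your most important missing quantity. Equilibrate dye-loaded cells in 30 mM lactate for about five minutes, then switch to lactate-free solution, with drug in both. Switch quickly, or you will underestimate P. Obtain intrinsic buffering capacity, β, separately by stepwise ammonium removal. Then calculate:

   [lactate]in = 30 mM × 10^(pHi − loading solution pH)

   P = β × initial rate of pHi rise / ([H⁺]in[lactate]in)

   Repeat after overnight treatment, which may induce another transporter isoform.

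3. Follow output for about 16 hours, with early samples, and compare slopes after any lag. Match starting pH, buffering, volume and density, and record medium pH. Buffer strongly, because acidifying medium drags pHi down. If acidification is your readout, use 2 mM each of HEPES and MES, sum pH changes multiplied by medium buffering capacity, and verify against endpoint lactate.

4. Confirm build-up, since washing pellets loses lactate. Protein lactylation is an indirect marker, which you should validate with lactate-supplemented and galactose-fed cells. Also test whether added L-lactate at matched pH slows glycolysis, as it does in mouse T cells.

5. Plot relative sustained flux against relative P. A flat line indicates compensation, while a proportional fall at constant pHi supports your conclusion. If pHi falls, vary medium pH without drug and see whether that flux–pHi curve explains the loss. Low-chloride medium raises pHi at fixed external pH, helping to separate the two.

Labs disagree here. Pancreatic cancer lines can largely compensate, whereas breast and osteosarcoma output can remain depressed, so let your own plot decide. Compensation may fail near total blockade, and growth needs its own assay.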